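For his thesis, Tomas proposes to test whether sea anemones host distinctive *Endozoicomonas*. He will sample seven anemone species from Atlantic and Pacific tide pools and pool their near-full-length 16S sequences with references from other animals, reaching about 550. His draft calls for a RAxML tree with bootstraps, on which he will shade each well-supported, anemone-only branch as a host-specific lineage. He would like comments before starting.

Shading one bootstrapped tree is customary, but it hides how much depends on the method. Expect likelihood, parsimony and Bayesian trees of these data to differ on about two-thirds of their splits in each pairing, with several host-specific clades surviving throughout. Tomas should keep the dominant 16S copy type, since copies can diverge, though that safeguard is unproven and will not remove the conflict. He should then realign, infer all three trees and draw their strict consensus. He should shade only surviving anemone-only clades spanning several species and sites, and label collapsed ones unresolved.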